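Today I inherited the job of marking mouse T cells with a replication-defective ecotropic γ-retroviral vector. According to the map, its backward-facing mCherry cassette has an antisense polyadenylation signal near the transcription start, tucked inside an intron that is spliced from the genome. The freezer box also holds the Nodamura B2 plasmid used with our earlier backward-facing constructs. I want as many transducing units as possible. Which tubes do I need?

I should leave B2 in the freezer. It helped our earlier constructs cope with double-stranded RNA, but this intron cuts the opposing transcript short, so little duplex should form. With nothing left to rescue, B2 can lower titer. The evidence is narrow, so before ever adding it I would titer at least three paired preparations, using empty plasmid in the controls.

If my yield disappoints, I will look for competing splice sites flanking the packaging signal. Should we switch to VSV-G, I will also suspect spliced progeny re-entering the producers and restarting antisense transcription.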